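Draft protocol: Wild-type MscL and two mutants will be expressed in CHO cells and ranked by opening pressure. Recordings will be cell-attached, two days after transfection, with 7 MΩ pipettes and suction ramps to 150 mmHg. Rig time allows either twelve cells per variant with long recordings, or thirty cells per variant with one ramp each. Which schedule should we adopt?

Comments: The short schedule samples each specimen only as it first takes a load. When surrounding material initially bears part of that load, the reading may say more about the material than about the sensor within it. Adding specimens does nothing to remove this bias.

In these patches the material would be the cortical cytoskeleton, and a sensitive mutant could be ranked alongside wild type. In neurons, early ramps often give partial MscL responses with nearly identical thresholds, probably for this reason, while a mutation's effect emerges in later, full responses. For CHO cells that remains a suspicion, which only the longer schedule can test.

1. Pilot about ten ramps per patch, allowing recovery, then fix the ramp rate, rest interval and cycle limit.
2. Blind to variant and pressure, label sweeps as partial (small bursts) or full (large, less noisy, closing sharply).
3. Plot threshold against cycle number, and record some excised patches. If the suspicion holds, full thresholds should settle near the excised values.
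4. If both classes occur, rank variants on each cell's mean full threshold, and report partial thresholds separately.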